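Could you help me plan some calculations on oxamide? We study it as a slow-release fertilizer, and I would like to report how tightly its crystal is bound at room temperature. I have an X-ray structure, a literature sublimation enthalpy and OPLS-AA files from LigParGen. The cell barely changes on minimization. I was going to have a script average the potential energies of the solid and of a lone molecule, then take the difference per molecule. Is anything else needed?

A quick subtraction could give you the binding energy of a solid that is no longer your crystal. LigParGen calculates charges for each molecule, whereas tabulated OPLS-AA assigns them by atom type, so treat them as separate force fields. For urea, another small hydrogen-bonded amide, LigParGen's much stronger charges appear to collapse the room-temperature crystal into a dense amorphous solid, although the minimized cell and cohesive energy look respectable. That evidence is limited to one compound, and LigParGen works for others, so oxamide needs its own test.

1. List the generated and tabulated charges side by side. A much larger gap between amide hydrogen and carbonyl oxygen is a warning. Carry the tabulated model through as a control.
2. Build a periodic block about five cells along each edge. Simulate at least 10 ns at room temperature and ambient pressure, letting the axes scale independently. Give this priority, since minimization only finds a nearby energy minimum.
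3. Watch the trajectory. Retained order with persistently altered cell proportions suggests distortion. If order disappears, mobile molecules indicate a melt, while molecules that neither travel nor turn indicate an amorphous solid. Do not reject an intact crystal merely for being around 10% too dense.
4. If the packing survives, calculate the cohesive energy as E(crystal)/N − E(isolated molecule), using mean potential energies at the same temperature and N molecules. Compare its magnitude with your sublimation enthalpy.
5. Look for trapping by running hotter and, if one is available, starting from another polymorph. Periodic crystals superheat, so this gives no melting point.
6. Simulate dilute through supersaturated solutions in a single water model. Check density, radial distribution functions and diffusion, which is one-sixth of the mean-square displacement slope. High density with slow diffusion points to overbinding, although oxamide's low solubility will limit experimental comparisons.

Report the energy from a model that holds the X-ray packing and behaves sensibly in water.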